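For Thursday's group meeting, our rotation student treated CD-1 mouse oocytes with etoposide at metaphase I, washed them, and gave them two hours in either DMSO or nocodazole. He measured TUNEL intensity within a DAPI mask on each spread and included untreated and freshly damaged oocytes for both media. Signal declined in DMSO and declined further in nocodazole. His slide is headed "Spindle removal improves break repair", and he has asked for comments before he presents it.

The heading should change, because the extra decline probably reflects breaks that went unlabelled. Damage followed by recovery without microtubules disorganises bivalents, and TUNEL can then fade while substantial damage remains. Poor enzyme access is the likely explanation, although it has not been measured directly. His untreated and freshly damaged samples cannot exclude this, since neither spent time recovering from damage without a spindle.

Before Thursday, he should reopen the DAPI images and count the fraction of cruciform bivalents in each group. If the recovered groups differ, their intensities are not a fair comparison. The slide can say, "TUNEL is lower after recovery in nocodazole, probably through reduced labelling." It cannot yet claim either better or worse repair.

In the repeat, he should stain SMC3 and SMC4 axes and reserve oocytes from every condition for alkaline comets, adding neutral comets for any claim about double-strand breaks. For each assay and replicate, the fraction remaining is (recovered − undamaged)/(freshly damaged − undamaged). Persistent tails alongside dim, misshapen bivalents would indicate damage that TUNEL missed.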